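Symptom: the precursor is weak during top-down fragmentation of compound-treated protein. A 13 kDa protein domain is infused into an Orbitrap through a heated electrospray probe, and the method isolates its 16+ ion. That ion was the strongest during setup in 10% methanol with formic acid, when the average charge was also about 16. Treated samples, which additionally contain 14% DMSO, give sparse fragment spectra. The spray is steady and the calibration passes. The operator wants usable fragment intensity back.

Likely cause: the signal may have moved to lower charge states. DMSO at about 5–15% can reduce charge even in acid-unfolded proteins, with a drop of two or three near 15%. A fading 16+ ion therefore does not establish suppression, and seeking a higher, supercharged precursor may make matters worse.

Test: the effect is not consistent between laboratories, so confirm it locally. Switch off isolation and record the entire envelope of a control in the exact sample solvent, leaving the source settings unchanged. Compare Σ(zI)/ΣI, where I is the intensity at charge z, with the DMSO-free value. Multiplying that value by 0.85–0.9 predicts a centre near 14+. If the lower states have grown, charge has shifted. If every state has weakened, investigate suppression or sample loss.

Remedy: isolate the strongest state measured in 14% DMSO, or the adjacent group with the highest combined intensity. Set m/z = M/z + 1.007, including any adduct in the average mass M, and retune the collision energy. Afterwards, rinse the tubing and check for carryover with DMSO-free protein.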